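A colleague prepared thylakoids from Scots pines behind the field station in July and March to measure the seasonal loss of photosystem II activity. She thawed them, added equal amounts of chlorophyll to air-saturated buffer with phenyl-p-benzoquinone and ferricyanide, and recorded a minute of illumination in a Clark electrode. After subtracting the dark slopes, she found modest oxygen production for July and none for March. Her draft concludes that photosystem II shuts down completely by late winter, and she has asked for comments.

Measuring in air-saturated buffer and subtracting the dark slope is standard practice, but it misses a reaction that runs only in the light. Illuminated pine thylakoids consume oxygen, apparently around photosystem I, even with both acceptors present. The electrode records production minus this uptake. A summer trace can bend downward within the minute, and the stronger uptake of early spring can hide production entirely. Her March samples may therefore retain substantial activity.

She should repeat both seasons identically, depriving the uptake of oxygen.

1. Calibrate the electrode at 10–12 °C. Add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Freeze-thawed membranes need no uncoupler.
2. Close the chamber and bubble nitrogen through a needle until the signal reads zero.
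3. In darkness, add thylakoids containing 50 µg chlorophyll and keep bubbling until the reading is zero again, usually 8–10 seconds. This step matters because the addition brings oxygen back in.
4. Stop the nitrogen, seal without bubbles, and illuminate promptly for 60 seconds.
5. Take the slope from an early linear stretch, since accumulating oxygen can restart uptake. The rate in µmol O₂/mg chlorophyll/hour is the drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Give the 60-second yield as well, and label both as net values.
6. Run matched aliquots in air. Lower or reversed traces there point to oxygen-dependent interference. The procedure rests on little replication, so this check is worth including.

She should not expect DCMU to give a flat control in air, because uptake continues after water oxidation stops. A real seasonal decline will probably remain after purging, but the present traces cannot establish its size or support a complete shutdown.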